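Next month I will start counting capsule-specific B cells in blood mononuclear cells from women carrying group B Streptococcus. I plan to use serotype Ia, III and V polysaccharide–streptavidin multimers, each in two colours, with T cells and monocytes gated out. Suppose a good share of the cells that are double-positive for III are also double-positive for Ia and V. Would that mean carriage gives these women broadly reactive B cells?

I couldn't conclude that. These sialylated probes stain multi-serotype B cells despite lineage gating and dual labelling, partly through Siglecs, especially Siglec-9. I'll add 10 µg/mL anti-Siglec-9 before the multimers, expecting that population to shrink without necessarily vanishing. I'll also divide one sample into untreated, isotype-treated and blocked portions. A drop with anti-Siglec-9 alone would support Siglec-9's involvement in my samples. My serotype counts may not move, since I'll accept only cells showing their own two colours and no other probe colour. Anything binding several capsules goes in a separate column.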